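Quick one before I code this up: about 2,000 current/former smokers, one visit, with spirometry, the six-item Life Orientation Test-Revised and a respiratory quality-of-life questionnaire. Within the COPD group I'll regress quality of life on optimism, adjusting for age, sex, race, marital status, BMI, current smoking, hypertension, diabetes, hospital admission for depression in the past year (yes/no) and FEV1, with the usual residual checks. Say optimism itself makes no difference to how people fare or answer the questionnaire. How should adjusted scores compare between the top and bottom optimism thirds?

With no effect of optimism, the adjusted scores should match only if the model captures the things that influence both optimism and reported quality of life. Depression is the main candidate, since low mood reduces optimism scores and worsens reported breathlessness, activity and disease impact.

The depression covariate captures very little of this. Roughly a quarter of people with COPD have appreciable depressive symptoms, whereas perhaps 1% or fewer will have been admitted for depression in the past year. Among an illustrative 1,000 participants with COPD, the variable would flag about ten and leave some 240 symptomatic people coded like those with no symptoms. FEV1 and the other covariates recover little of that variation, and residual checks will not expose it.

The likely bias is substantial. As rough assumptions, if depressive symptoms correlate at about 0.4 with lower optimism and 0.4 to 0.5 with worse quality of life, they induce a correlation of 0.16 to 0.20. The outer thirds differ by about 2.2 standard deviations of optimism, giving a quality-of-life gap near 0.4 standard deviations. Sampling error would be only about 0.08, so even half that gap could be detected.

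The top optimism third should therefore still report better adjusted quality of life, by roughly 0.2 to 0.4 standard deviations, despite optimism doing nothing. On a St George's-type scale, that is about four to eight points lower, enough to look clinically meaningful. Adjusting for continuous depression and anxiety scores, such as HADS, should shrink the gap. Without them, report an association that could be wholly due to mood.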